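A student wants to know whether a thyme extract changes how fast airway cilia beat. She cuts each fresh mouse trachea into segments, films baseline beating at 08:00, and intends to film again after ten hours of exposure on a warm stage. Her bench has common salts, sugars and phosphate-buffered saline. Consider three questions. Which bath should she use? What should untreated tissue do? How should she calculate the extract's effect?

Which bath? Most people try phosphate-buffered saline, but beating slows in it. She should use 150 mM NaCl, 4.15 mM KCl and 10 mM glucose at 37.5 °C. Frequency holds up for twelve hours without added calcium, magnesium or buffer.

What should untreated tissue do? It should speed up by roughly a third, whereas omitting glucose makes it slow. Evidence is thin, so she should confirm this in a pilot.

How is the effect calculated? She should subtract untreated from treated frequency at ten hours, within each mouse. Subtracting the morning baseline would credit the extract with the drift.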